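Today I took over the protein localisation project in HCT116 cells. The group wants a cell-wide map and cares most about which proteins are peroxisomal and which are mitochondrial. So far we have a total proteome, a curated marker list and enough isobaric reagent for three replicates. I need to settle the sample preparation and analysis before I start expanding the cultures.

My instinct is to pour a gradient, since these organelles contaminate each other's pellets. But I only need reproducibly different profiles. Pelleting rate goes as diameter² × (particle density − medium density), and mitochondria span roughly 0.4–2.5 µm against 0.4–0.8 µm for peroxisomes. That probably explains why finely stepped spins can separate them better than an 8–18% equilibrium iodixanol gradient. The gradient offers better overall resolution, but takes about four times the cells and triple the time.

This preference rests on one human line, and iodixanol behaves differently between labs. In mouse liver, pelleting followed by a denser gradient separates the pair well, with peroxisomes banding denser. I'll blot pilot fractions for both before committing.

1. I'll choose differential centrifugation for our priority pair, adding a chromatin preparation only if we need chromatin distinguished from other nuclear proteins.
2. I'll lyse gently by ball-bearing homogeniser in detergent-free isotonic sucrose, removing unbroken cells at 200 × g.
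3. I'll collect nine pellets at increasing force, finishing around 120,000 × g, and save the supernatant as fraction ten.
4. Each replicate gets one multiplex, and each protein's profile is normalised to sum to one.
5. I'll look through later principal components before calling anything overlapping, as Golgi and plasma membrane may only part there.
6. For every pair, I'll use full profiles to divide the mean Euclidean distance between marker sets by the mean distance within each set in turn. Values near one mean poor separation. My chief suspects are peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. I'll check endosomal markers too, since they can follow peroxisomes.
7. I'll merge unresolved classes, classify, and examine cross-validated marker F1 scores.

I should also warn the group that perhaps only 35–40% of proteins will get a confident single location.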